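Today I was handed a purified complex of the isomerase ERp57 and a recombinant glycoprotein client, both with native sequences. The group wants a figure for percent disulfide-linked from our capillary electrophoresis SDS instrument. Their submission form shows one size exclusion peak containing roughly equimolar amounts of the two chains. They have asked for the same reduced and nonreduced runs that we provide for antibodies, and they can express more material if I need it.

My first thought is to alkylate with N-ethylmaleimide (NEM), heat in SDS and integrate. But ERp57 has two-cysteine active sites, so a bond to the client would have a resolving cysteine right next to it. If that thiol is buried, NEM can miss it, and it can release the client as the complex unfolds. This would happen in the sample tube, which makes my capillary as vulnerable as a gel. I could lose most of the adduct and still get beautiful replicates.

Could I validate by titrating NEM? No, because an inaccessible thiol can give the same answer at every dose and incubation time. I need evidence that does not depend on the block working.

I will first confirm the molar ratio from a reduced run, calibrated for each chain. Then comes my most important request, which is two ERp57 variants, each with one resolving cysteine changed to alanine. If the client folds poorly with them, the group can co-express a helper isomerase that does not co-purify.

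All three complexes will get 20 mM NEM for 10 minutes at room temperature, then SDS and 5 minutes at 95°C, with matched reduced aliquots. Using corrected peak areas normalized to the internal standard, I will calculate 1 − (nonreduced free client ÷ reduced free client).

If wild type falls far below the associated fraction and a variant closes the gap, that cysteine is implicated. I must check that its adduct migrates with the wild-type adduct, since the wrong site could trap something artificial. I will also ask for a client lacking its suspected linking cysteine. A stable client that no longer brings ERp57 along would suggest that association needs the bond.

My report will say "at least" before the wild-type figure, with the ratio and variant figure beside it. The variant could overstate occupancy by freezing a transient bond, and without a structure, burial remains my inference.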